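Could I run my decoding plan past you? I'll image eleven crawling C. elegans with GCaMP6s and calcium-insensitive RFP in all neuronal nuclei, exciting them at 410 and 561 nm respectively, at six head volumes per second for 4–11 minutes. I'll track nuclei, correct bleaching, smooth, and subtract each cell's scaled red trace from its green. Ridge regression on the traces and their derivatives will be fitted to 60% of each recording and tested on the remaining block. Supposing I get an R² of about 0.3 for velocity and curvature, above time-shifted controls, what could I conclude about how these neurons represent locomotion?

I first want to know what the green channel would be measuring. GCaMP6s brightens with calcium when excited near 488 nm, because calcium binding favours the deprotonated chromophore that absorbs there. Around 410 nm it is close to its isosbestic point, where fluorescence barely depends on calcium. That is why this wavelength serves as the motion control in fibre photometry. Depending on the exact spectrum and pH, I might see a small, possibly inverted response, but most of the activity signal would be gone. Both channels would effectively be reference channels.

Could I still get an R² of 0.3? Quite plausibly. A crawling head bends, compresses and shifts nuclei through the illumination and focal planes, all in step with curvature and velocity. Subtracting scaled red removes only what the channels share linearly. Violet and yellow-green light scatter and focus differently, and the green channel has its own autofluorescence, so residuals remain. With proper excitation, real calcium transients could outweigh those residuals. Here there is little to compete with them, and ridge regression can pool small artifacts over many nuclei and their derivatives.

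My controls would not reveal this. Motion artifacts persist into the held-out block, and time shifting destroys their alignment with behaviour just as it would for neural signals.

So I could conclude nothing reliable about how these neurons represent locomotion, and my likeliest reading of that R² would be residual movement artifact. I would excite GCaMP6s at about 488 nm, keep 561 nm for RFP, and confirm that known cells behave as expected, such as AVA brightening during reversals. I would then run the identical analysis on worms expressing nuclear GFP in place of GCaMP. Decoding clearly above that control would show that the population carries linearly readable information about velocity and curvature, though not that it drives them.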